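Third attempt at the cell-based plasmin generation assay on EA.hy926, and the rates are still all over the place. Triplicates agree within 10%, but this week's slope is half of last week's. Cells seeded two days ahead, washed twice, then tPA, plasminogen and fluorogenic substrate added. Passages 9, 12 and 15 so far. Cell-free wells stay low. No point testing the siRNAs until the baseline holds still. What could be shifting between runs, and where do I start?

My best bet is the state of the cells on assay day. Tight triplicates point to something shared by the whole plate, and confluence, time since feeding and passage can all change surface plasminogen binding and PAI-1 output. Reagents come a close second, since low cell-free wells don't show that they are fully active.

I'd tackle these in order:

- Standardize the cells. Bank one passage and assay two or three passages after thawing. Seed about 20,000 per well in a 96-well plate, adjusting for full confluence at 48 hours, and feed 24 hours beforehand with one serum lot. Wash gently with warm buffer containing calcium and magnesium, and check that the monolayer survives.
- Use single-use aliquots of tPA and plasminogen, stored at -80 °C. Keep to one lot, especially for plasminogen, because Lys-plasminogen activates much faster than the Glu form.
- Fix the timing and readout. Prewarm everything to 37 °C, lock the gain, add tPA last and read immediately. Plasmin accumulates, so fluorescence curves upward and a simple slope depends on the window. Fit the early signal against time squared.

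Start by refitting your three existing runs that way, and see whether the rates follow passage order. Then run one plate with early and late passage cells at three densities, comparing fresh and current reagent aliquots. Include purified plasmin with substrate to check detection, and cell-free tPA and plasminogen with a fibrin-based stimulator to check activation. Add wells with 10 mM aminocaproic acid to show how much activity depends on lysine binding, and stain the cells afterward to estimate cell number.

If the cell-free standards hold steady but rates per cell still wander, suspect PAI-1. Try preloading the cells with tPA for 30 minutes and washing before adding plasminogen.

You don't need a perfectly still baseline for the siRNAs. Express each knockdown relative to a nontargeting control on the same plate, correct for cell number and repeat on three days.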